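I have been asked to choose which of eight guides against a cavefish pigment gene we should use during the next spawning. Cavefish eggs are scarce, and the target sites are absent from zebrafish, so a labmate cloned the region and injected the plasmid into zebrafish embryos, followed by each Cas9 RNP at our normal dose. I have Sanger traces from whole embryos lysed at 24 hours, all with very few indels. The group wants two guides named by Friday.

I should repeat the screen on isolated nuclei, with about twice the RNP, before naming any guide. These traces include cytoplasmic plasmid, which probably never gets edited because cutting and repair are mainly nuclear. I could be discarding good guides and spending scarce eggs on a ranking of noise.

I'll inject 10 pg of plasmid into the cell and, separately, about 3 fmol of RNP into the yolk. At 24 hours I'll homogenize 20 dechorionated, washed embryos in ice-cold isolation buffer and spin at 10,000 × g for 8 minutes. I'll resuspend the pellet and spin it through 1 M sucrose twice, at 5,000 × g for 8 minutes, all at 4°C. Proteinase K digestion, heat inactivation, PCR with backbone primers and TIDE come next.

Support for this assay is limited, so I'll also clone a zebrafish target with a proven guide and check that both plasmid and genome are edited in the same nuclei. Even then I'll have only relative activities in zebrafish, and our two picks will need confirming in cavefish.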